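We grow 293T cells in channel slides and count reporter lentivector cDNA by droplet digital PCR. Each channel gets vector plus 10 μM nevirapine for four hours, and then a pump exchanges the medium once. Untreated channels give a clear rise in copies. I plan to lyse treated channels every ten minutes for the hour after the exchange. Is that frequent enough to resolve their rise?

Your droplets count DNA accumulated inside cells, where inhibition can outlast the medium exchange by hours. Expect little rise during that first hour, however finely you sample. Spread the channels out, measuring early and late products at exchange, hourly and the following day. Include untreated and continuously drugged channels with identical pumping, and express all counts against one untreated reference. A prompt restart should outpace the drugged channels and approach the untreated initial slope. Evidence across washing methods is thin, so make this comparison before treating the pump step as time zero.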